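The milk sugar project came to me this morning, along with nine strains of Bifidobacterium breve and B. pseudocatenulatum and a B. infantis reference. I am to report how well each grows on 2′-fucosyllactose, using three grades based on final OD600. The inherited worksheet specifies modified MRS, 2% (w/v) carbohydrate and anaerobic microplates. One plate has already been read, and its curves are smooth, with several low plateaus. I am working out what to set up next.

Ordinarily I would repeat the plate at 2% and grade the averages, but that assumes surplus sugar does no harm to yield. With 2′-fucosyllactose, biomass can pass through a maximum well below 2%, and the loss beyond it can approach half. That is enough to put a good grower in the wrong grade, however reproducible the reading.

So concentration comes first. I will put the reference and several test strains on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Simply switching to a very low level could leave them short of sugar. Every well gets the same inoculum and medium strength, with water making up differences in stock volume. I also need blanks, lactose controls and no-sugar controls.

I will log three biological replicates for roughly 72 hours. I must not stop at the first plateau, since the middle concentrations may grow again.

Next I will graph final OD, minus the blank, against concentration. The main screen will sit near the maximum, perhaps at 0.6–0.8%, with a second concentration for strains whose optimum lies elsewhere. Anything headed for the bottom or middle grade gets its own full series, and I will verify its peak in a separate run. Its shortfall is 1 − (OD at the screening concentration / peak OD).

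My report will pair every OD with its concentration, show the peak, and say whether the grade moved. Any strain measured at just one level gets a note that its maximum may be higher.

I am tempted to blame acid for those low plateaus, but a simple acid limit would flatten my graph without bending it downward. If it bends, I will check initial and final pH and leftover sugar, titrate lactose alongside, and order substrate from a second source. The effect is sparsely documented and unexplained, so I cannot presume that my strains show it or borrow a correction factor.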